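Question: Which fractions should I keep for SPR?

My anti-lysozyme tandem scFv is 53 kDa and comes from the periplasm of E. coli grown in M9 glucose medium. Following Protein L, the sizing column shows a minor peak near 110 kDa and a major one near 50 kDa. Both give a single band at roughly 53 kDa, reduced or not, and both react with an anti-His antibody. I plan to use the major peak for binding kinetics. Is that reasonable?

Best answer: It is. The straightforward reading is that your major peak is monomer and your minor peak is a noncovalent dimer that falls apart in SDS. Sizing columns give approximate masses, so an estimate of 50 kDa fits a 53 kDa protein.

A peak at that position would need a closer look if you had started from cattle plasma or medium supplemented with bovine serum. Such material can leave bovine kappa chains underneath the monomer, along with IgG and albumin-bound product elsewhere in the run. People then add Protein G to subtract the IgG and screen each fraction for the others. Bacteria in M9 glucose supply none of these proteins, so you need neither that column nor assays for bovine contaminants.

Combine the central fractions of the major peak and avoid any overlap with the dimer, whose avidity could make dissociation look artificially slow. Determine the concentration from absorbance at 280 nm and your construct's extinction coefficient. Then run the kinetics soon, since scFvs can reassociate during storage.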